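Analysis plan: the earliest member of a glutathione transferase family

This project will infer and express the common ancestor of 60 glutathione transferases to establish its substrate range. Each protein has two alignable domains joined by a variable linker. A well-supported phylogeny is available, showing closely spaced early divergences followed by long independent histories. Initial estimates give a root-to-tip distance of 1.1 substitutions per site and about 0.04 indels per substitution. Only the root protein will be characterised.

Our primary alignment will come from MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which is expected to outperform phylogeny-aware alternatives for this node. We will not supply our phylogeny to PAGAN or Clustal Omega, since even a true guide tree can impair their root estimates. PRANK, which profits from it, will provide the comparison alignment. Both alignments will undergo marginal reconstruction and likelihood-based indel inference on our phylogeny, with all columns retained. We will flag discordant sites and excess ancestor length, a possible sign of underalignment. Because this ranking is unconfirmed for real proteins, root accuracy in simulations on our tree will decide close choices.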